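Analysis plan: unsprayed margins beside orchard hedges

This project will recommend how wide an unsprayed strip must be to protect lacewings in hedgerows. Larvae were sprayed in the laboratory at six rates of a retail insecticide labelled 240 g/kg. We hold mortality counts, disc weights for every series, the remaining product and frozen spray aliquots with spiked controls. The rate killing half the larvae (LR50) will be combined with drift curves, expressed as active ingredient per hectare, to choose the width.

Exposure will be established before any width is calculated. A pack can hold a quarter less active ingredient than declared, or upwards of a third more. A weak pack would inflate the LR50 and yield too narrow a strip, while the mortality curve would look normal. Evidence on the frequency of such errors is limited, so only our own measurements will be used for correction.

1. Three representative portions of product will be assayed by validated chromatography against a certified standard, with checks on recovery and agreement.
2. The aliquots will be analysed, using the spiked controls to assess storage losses. Disagreement with the concentrations expected from the pack assay will be investigated.
3. Disc weights will be converted to deposits, with 1 µL/cm² equal to 100 L/ha.
4. Each rate will be recalculated as measured concentration (g/L) × measured deposit (L/ha).
5. The LR50 will be fitted to these delivered rates and carried into the drift calculation.

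Should the chemistry fail, we will seek a lot certificate, call the rates nominal and mark the width as provisional.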